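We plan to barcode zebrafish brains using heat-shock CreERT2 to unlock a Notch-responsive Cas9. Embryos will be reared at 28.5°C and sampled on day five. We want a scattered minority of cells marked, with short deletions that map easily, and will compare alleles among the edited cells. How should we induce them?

With any temporary trigger, I first ask about the cells it misses, because they can masquerade as negatives. An activation reporter in freshly injured mouse hearts leaves most activated fibroblasts dark, probably because it lags. Similarly, one heat shock leaves about four fifths of brain barcodes intact, probably because few cells recombine. People seeking complete recording therefore follow an early shock with 16 thermocycler pulses in 4-OHT.

Missed cells only hurt if you need broad coverage or interpret their silence. You want sparse marks and small deletions, which is exactly when a single pulse is appropriate. Cycling would edit most barcodes and favour deletions spanning several sites.

Heat the embryos once, at eight hours, for 35 minutes at 37°C. Incubate overnight in 10 µM 4-OHT at 28.5°C, then wash and raise them as usual.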